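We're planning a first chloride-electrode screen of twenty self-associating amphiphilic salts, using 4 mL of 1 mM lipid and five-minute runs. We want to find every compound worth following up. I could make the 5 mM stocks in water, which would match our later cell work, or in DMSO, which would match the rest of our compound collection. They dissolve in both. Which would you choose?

You are choosing the surroundings in which a self-assembling substance is held before testing, and that can be more than housekeeping. The same final dose may behave differently depending on what carried it in.

Theory won't tell you which carrier is better, as the cause is unknown. It is simply a fact about certain urea-carboxylate salts that they give modest electrode responses from DMSO and no significant response from plain water. If yours are similar, matching the cell work would cost you hits.

Take DMSO as your starting point. Add 80 µL of the neat-DMSO stock to the stirred suspension for 10 mol%, with no intermediate dilution in buffer. Go higher by volume before rejecting anything, stopping where solvent-only controls begin to leak.

Not every lab sees this difference, so test several compounds side by side from DMSO, water and 95:5 water/ethanol, using the same dose and vesicles. The ethanol mixture does about as well as DMSO for some salts in a pH-gradient assay, and your cell work makes the aqueous results worth having. Label each potency with its stock solvent and concentration.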